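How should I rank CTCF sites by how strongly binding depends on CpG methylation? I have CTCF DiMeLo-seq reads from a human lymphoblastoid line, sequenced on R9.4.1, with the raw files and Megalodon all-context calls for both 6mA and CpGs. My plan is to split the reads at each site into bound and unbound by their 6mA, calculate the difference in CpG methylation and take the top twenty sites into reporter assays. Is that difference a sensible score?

Redo the CpG calls with Nanopolish or nanoHiMe before ranking anything. Megalodon's all-context model becomes much less accurate near 6mA, so your bound reads would be measured worse than your unbound reads, potentially creating or masking differences. Those two hidden Markov model callers hold up on labelled DNA. Use log-likelihood ratios ≥ 1.5 for methylated and ≤ −1.5 for unmethylated, dropping the middle. Define binding from separate 6mA calls in roughly 50-bp windows, join by read and position, then calculate your score. Evidence is limited, so check labelled regions against bisulfite data.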